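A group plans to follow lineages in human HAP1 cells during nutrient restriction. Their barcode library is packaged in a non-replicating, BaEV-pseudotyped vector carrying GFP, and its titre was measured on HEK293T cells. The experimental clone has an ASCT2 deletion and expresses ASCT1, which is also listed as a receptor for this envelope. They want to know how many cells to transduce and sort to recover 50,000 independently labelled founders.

Begin with what the titre counts: successful transductions of cells carrying ASCT2. Let r be the efficiency on the target relative to those cells. The mean number of successes per target cell is then r × MOI.

If successes occur independently, Poisson statistics give an unlabelled fraction of exp(−r × MOI). Therefore f = 1 − exp(−r × MOI), and rearranging gives r = −ln(1 − f)/MOI.

Adding a modest margin assumes that r is near 1. For human ASCT1 alone it may be 0.001 or less, despite strong cell fusion through that receptor. This estimate rests on few clones, so measure f at several doses on the actual clone. Include parental cells, count about 100 positives, and subtract background from identically treated cells lacking both transporters. Predict only within the tested doses.

Recovered cells equal input × f × recovery, so input = yield ÷ (f × recovery). With f = 0.001 and 50% recovery, 50,000 founders require at least 100 million cells. Expanding a few positives creates no new barcodes, so repackaging with VSV-G is the practical choice.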